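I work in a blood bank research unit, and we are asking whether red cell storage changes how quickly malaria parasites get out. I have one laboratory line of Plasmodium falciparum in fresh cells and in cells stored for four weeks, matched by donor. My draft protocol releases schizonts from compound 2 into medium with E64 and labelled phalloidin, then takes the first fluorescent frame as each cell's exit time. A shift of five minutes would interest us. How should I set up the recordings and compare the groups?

The most important change is to take E64 out of the chambers you time. Although cells still porate in it, both poration and vacuole rupture can come about twice as late, with enough extra spread to blur five minutes. If storage affects a step that depends on cysteine proteases, E64 could also shrink the true difference, even though both groups receive it.

Start by holding mature schizonts from both groups in 1 µM compound 2 for an identical period of 4–6 hours. Wash them into medium at 37°C with phalloidin alone, and count time from that wash. Start every movie after the same delay, no more than about 4.5 minutes.

Make your first recordings about 30 minutes long. Ordinary controls tend to burst around a quarter of an hour after washout, but stored cells may differ, so set the window from your own uninhibited distributions.

For each cell, note vacuole rupture, seen by DIC as a sudden fading of contrast while merozoites become distinct and mobile. Then note dye entry and host rupture. These last two are normally seconds apart, so use rapid frames. Where they cannot be separated, report that poration occurred no later than rupture.

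Count cells that have already burst as rupturing at or before the opening frame, or the faster group will appear too slow. Compare stored with fresh cells within each donor, and give the fraction that never ruptures alongside the times. If egress looks abnormal, confirm it in cultures never treated with a PKG inhibitor.

Finally, keep a separate pair of E64 chambers to ask whether stored cells porate at all and whether any storage effect needs cysteine proteases. Reports on the delay are mixed, and masking is less well supported still. Check both by comparing vacuole rupture times, and the stored-minus-fresh difference, with and without E64 across independent experiments.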